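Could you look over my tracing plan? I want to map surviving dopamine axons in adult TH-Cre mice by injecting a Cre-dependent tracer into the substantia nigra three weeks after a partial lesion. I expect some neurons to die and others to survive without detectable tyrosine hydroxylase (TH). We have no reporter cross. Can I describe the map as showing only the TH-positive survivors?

Check Cre before writing that. In newborn mouse prefrontal cortex, prenatal valproate leaves extra neurons marker-negative but Cre-positive and accessible to virus. Injured adult dopamine neurons may or may not behave similarly.

At three weeks, stain about three lesioned and three sham brains for Cre with TH protein, and separately with TH transcript. If Cre disappears from survivors along with TH, label earlier. If Cre totals hold, allowing for cell death, and the TH-negative share exceeds sham levels, pilot the tracer, then map all labeled survivors against shams, including those lacking TH.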